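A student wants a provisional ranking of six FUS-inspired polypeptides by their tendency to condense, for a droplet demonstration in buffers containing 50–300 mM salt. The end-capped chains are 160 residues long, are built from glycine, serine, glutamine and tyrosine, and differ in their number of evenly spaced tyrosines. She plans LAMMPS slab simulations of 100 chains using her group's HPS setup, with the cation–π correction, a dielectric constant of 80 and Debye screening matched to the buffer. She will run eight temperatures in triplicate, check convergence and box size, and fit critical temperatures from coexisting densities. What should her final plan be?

These chains have no charged side chains, and their ends are capped, so the electrostatic term has nothing to act on. Raising or lowering the salt tenfold would leave the simulated forces unchanged, as would altering the dielectric constant. The cation–π correction is equally idle because there is no arginine or lysine to partner the tyrosines. Those settings are harmless, but separate runs at different salt concentrations would simply repeat the same calculation.

Real salt can still change the solubility of neutral chains through hydration. Between 50 and 300 mM of an ordinary monovalent salt, however, it will probably shift six closely related sequences in the same direction without reordering them. That could affect whether a marginal sequence forms droplets, but is little threat to a provisional ranking.

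The ingredient that should govern condensation is tyrosine. HPS represents aromatic attraction only roughly, which would matter when weighing tyrosine against other strongly attractive residues or comparing subtle patterns. Here length is fixed, spacing is even, and tyrosine is stickier than the residues it replaces, so critical temperature should very likely rise with its number. Absolute temperatures deserve much less trust than the order. The poorest condensers may struggle to hold a slab, while the strongest may leave few chains in the dilute phase or equilibrate slowly, but her temperature series, replicates, and convergence and box-size checks should expose those problems.

She should therefore proceed as planned, with one set of simulations serving the whole buffer range. The fitted critical temperatures will give a reasonable provisional order for the demonstration, though they make no prediction about its response to salt.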